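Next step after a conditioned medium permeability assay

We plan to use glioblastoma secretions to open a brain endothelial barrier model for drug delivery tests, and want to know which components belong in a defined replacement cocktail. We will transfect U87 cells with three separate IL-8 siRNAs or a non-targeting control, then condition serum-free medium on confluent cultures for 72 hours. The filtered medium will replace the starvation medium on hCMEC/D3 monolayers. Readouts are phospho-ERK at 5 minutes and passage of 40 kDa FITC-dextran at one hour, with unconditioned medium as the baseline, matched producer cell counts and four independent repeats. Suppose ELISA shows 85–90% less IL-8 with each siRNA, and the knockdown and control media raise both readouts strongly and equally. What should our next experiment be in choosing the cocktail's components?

An 85 to 90% knockdown still leaves a tenth or more of the IL-8, and confluent U87 cells can release a great deal in 72 hours. IL-8 acts at low nanomolar concentrations, so the remainder could still drive a maximal response. Other secreted factors, such as VEGF, could also hold both readouts at their ceiling. Strong, equal responses to undiluted media therefore don't yet justify dropping IL-8.

The medium also carries the effects of three days of metabolism. It is likely to be low in glucose, rich in lactate and more acidic, and switching cells into it could activate ERK or loosen junctions without any signalling protein. Your unconditioned baseline covers the mechanical disturbance of changing medium, but not that chemistry. Transfection itself can provoke cytokine release too, so any component you eventually identify may be more abundant here than in untreated U87 medium, though it could still be useful in a cocktail.

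Some explanations can be set aside. Three siRNAs agreeing makes a sequence-specific side effect unlikely, matched counts exclude differing producer numbers, and the ELISA shows that the knockdown worked. Four repeats make a fluke unlikely, but saturation would reproduce just as well as a true lack of effect.

I would next run a dilution series of control and knockdown media side by side, in threefold steps from neat to about 1 in 300 in unconditioned medium, with dextran passage as the deciding readout. Match the pH across conditions, and include the flow-through from a rinsed 3 kDa filter to see whether spent medium opens the barrier without its proteins.

If IL-8 supplies most of the activity, you should need roughly seven to ten times more knockdown medium for the same partial response, and it belongs on your ingredient list. A smaller shift would suggest it shares the work. If the curves overlap as the response falls away, IL-8 is probably dispensable, and the flow-through tells you whether to pursue proteins or small molecules. I can't predict which result you will get, but I am confident this is worth settling before paying for a broad screen.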